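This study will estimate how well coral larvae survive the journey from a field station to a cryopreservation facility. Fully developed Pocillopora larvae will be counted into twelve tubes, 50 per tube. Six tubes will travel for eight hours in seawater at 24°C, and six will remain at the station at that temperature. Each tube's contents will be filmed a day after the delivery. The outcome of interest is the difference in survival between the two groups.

Survival will be calculated for each tube as 100 × S/50, where S is the number of normally shaped larvae swimming directionally. Such counts can mislead after vitrification and warming, which can apparently divide one larva into several small swimmers and so call for a volume comparison with controls. These larvae remain in liquid seawater at 24°C and undergo neither process. Each swimmer will therefore count as one survivor, without sizing. We will report the difference between group means with a 95% confidence interval, using tubes as replicates.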